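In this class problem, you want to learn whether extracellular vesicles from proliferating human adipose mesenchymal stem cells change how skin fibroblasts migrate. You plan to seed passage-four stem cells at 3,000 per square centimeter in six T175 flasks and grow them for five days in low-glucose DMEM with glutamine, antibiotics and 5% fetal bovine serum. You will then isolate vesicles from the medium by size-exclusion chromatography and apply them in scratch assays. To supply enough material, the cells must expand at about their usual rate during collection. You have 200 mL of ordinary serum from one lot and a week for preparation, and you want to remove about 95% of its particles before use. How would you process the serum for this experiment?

We need to remove particles while keeping the proteins that let sparse cells multiply for five days. Supply is no obstacle: assuming 30 mL per flask and one medium change, we need 6 × 30 × 2 × 0.05 = 18 mL of serum.

A 100 kDa centrifugal filter is tempting because it is fast and retains vesicles well. However, it also retains large proteins, carrier-bound growth factors and, as it fouls, much of the albumin. We could meet the particle target and stall the culture. Polymer precipitation risks leaving residues that affect the cells or their vesicles.

Ultracentrifugation spares most soluble protein, but is it fast enough? Assume a 50 nm vesicle, 100 kg/m³ denser than cold diluted serum of viscosity 0.002 Pa·s. At 100,000 g, Stokes' law gives (5 × 10⁻⁸)² × 100 × 10⁶ / (18 × 0.002), or about 7 µm per second. That is 2.5 cm per hour, clearing an 8 cm tube in roughly three hours. An overnight run would cover vesicles five times slower, whereas a short spin would not. Buoyant lipoproteins will remain, so this cannot guarantee 95% removal of all particles.

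We should therefore dilute 50 mL of serum to 20% in our DMEM and spin it at 100,000 to 120,000 g for 18 hours at 4 °C. We then collect the middle three quarters, avoiding the floating lipid and loose bottom layer, filter at 0.22 µm, and dilute fourfold to 5% serum.

I am fairly confident of near-normal growth, but less sure of reaching the full 95%. Before committing the flasks, we should use the week to check the batch against untreated medium for particle count and five-day growth. We should also take unconditioned medium through the column and scratch assay, since residual serum particles could affect migration.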